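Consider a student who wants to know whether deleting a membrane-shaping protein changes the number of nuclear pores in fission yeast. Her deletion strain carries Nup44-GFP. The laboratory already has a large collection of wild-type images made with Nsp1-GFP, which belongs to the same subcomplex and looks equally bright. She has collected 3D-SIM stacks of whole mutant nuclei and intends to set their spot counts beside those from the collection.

She first needs a wild-type Nup44-GFP strain. Different tagged nucleoporins give reproducibly different counts, even when they match in brightness and subcomplex, so her intended comparison mixes the deletion's effect with the marker's. The cause is unresolved, and a lower count alone proves neither fewer pores nor a faulty tag.

She should establish the Nup44-GFP baseline over independent replicates, imaging wild-type Nsp1-GFP alongside to measure the offset. Its size needs checking locally because the evidence comes from one species and one pipeline. Counts also vary between replicates, so every mutant experiment needs its own Nup44-GFP control. The analysis then proceeds as follows.

1. Select cells at the same cell cycle stage, because pore number rises through interphase.

2. Record the brightest voxel, mask a spheroid 320 nm wide and 625 nm deep around it, and repeat down to 25% of the nucleus's maximum intensity. Inspect the detections, then fix the settings.

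3. Fit a convex hull, dropping up to 10% of spots if that raises the fraction lying on it. Divide count by hull area to obtain density. This is unreliable for lobed nuclei.

4. Divide each density by the mean wild-type Nup44-GFP density from the same experiment, and report these ratios across replicates. Any confirmation with Nsp1-GFP needs its own mutant-to-control ratios.

5. For absolute estimates, analyze simulated nuclei with known pore numbers and the microscope's blur and noise, then divide real counts by the fraction recovered. Expect to miss roughly 10–30% of randomly placed pores at 4–7 per square micrometer, and more if they cluster. State the marker, since its offset survives this correction.

6. Check density changes against background-subtracted total nuclear fluorescence per surface area in unreconstructed images. Fewer spots with unchanged fluorescence per area may indicate clustering.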